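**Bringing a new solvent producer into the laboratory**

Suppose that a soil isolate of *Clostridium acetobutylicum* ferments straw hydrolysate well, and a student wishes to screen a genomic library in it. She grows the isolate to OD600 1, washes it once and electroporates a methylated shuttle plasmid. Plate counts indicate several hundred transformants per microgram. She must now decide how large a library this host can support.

Transformation efficiency depends on the state of the cells as well as on the strain. In the type strain, a preparation built around early exponential cells can outperform the classic one a thousandfold or more, although the mechanism is unknown. A count from one dense culture may thus badly underestimate a new host.

The student should harvest at OD600 0.2–0.25 and, for comparison, near 0.5 and 1.0. The youngest culture needs about five times the volume of the oldest. She washes each twice in ice-cold anaerobic sucrose-phosphate buffer, concentrates the youngest 200-fold and adjusts the others to the same cell concentration. Each receives DMSO to 10%, equal methylated DNA and an identical pulse. Recovery should last at least four hours and be equal throughout, since dividing cells inflate counts.

Efficiency is the colony count divided by the product of DNA mass in micrograms and the fraction plated. She sizes the library from the best preparation. This check matters because experience differs among laboratories, and no density is a proven optimum.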